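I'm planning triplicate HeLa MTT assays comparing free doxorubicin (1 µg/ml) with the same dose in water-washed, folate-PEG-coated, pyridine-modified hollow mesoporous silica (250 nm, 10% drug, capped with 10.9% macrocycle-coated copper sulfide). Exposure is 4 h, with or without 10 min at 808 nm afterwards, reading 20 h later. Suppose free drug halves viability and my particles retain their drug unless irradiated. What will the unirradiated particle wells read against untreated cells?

Let's first work out what the cells receive. At 10% loading, 1 µg/ml doxorubicin means about 10 µg/ml particles, carrying about 1.1 µg/ml copper sulfide. Assuming 100 µl per well, we have 1 µg of particles and at most about 11 µM total copper. With the drug staying inside, any loss of signal has to come from the carrier.

Could the copper do it? HeLa cells in serum-containing medium generally need something like 100 µM or more over a day for substantial toxicity. Even complete dissolution leaves us roughly tenfold below that, and only part of the sulfide should dissolve during a four-hour exposure. Internalised particles remain for the next 20 hours, but they are a fraction of an already small dose. The pyridine groups are tethered, so they are poorly placed to ferry copper across membranes. Likewise, 10 µg/ml of PEG-coated silica is normally well tolerated.

Could the particles distort the readout? Copper sulfide at 1 µg/ml would contribute roughly a hundredth of an absorbance unit or less at 570 nm, even before removal of the medium, against a formazan signal of perhaps 0.5–1. Mesoporous silica can also alter how cells export formazan, but at this dose we would expect a modest shift, well short of the halving caused by free drug. Drug-free carrier wells would show any such effect.

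We should therefore expect the unirradiated particle wells to read close to untreated cells, roughly 90–100%, while free doxorubicin reads about 50%. Folate may increase particle uptake, but doxorubicin that remains capped inside cannot reach its nuclear targets.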